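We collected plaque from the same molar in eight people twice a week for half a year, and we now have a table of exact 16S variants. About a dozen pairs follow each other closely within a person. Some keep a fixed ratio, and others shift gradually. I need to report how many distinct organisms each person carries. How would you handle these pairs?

Paired trajectories arise when one cell carries differing 16S copies, or when separate organisms flourish together. Neighbors can hold a fixed ratio, and strain turnover can shift the ratio between copies, so use the trajectories only to shortlist pairs.

Assign taxonomy to both sequences, then search both against whole genomes of those taxa and their relatives. Count a closely tracking pair once if one genome contains both exactly at different loci. Count it twice if each matches its own taxon well and the other's badly. Where similar variants never share an assembly, report a range.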